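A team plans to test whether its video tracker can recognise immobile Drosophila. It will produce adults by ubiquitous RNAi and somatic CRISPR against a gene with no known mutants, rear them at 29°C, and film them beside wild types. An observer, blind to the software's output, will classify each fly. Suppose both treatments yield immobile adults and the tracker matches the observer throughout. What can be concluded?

The tracker recognises immobility in these flies under these filming conditions.

The design resembles one in which agreement deceives, because two interventions produce an outcome that many kinds of damage can cause. RNAi and somatic CRISPR can both immobilise flies when germline nulls are normal, probably through unrelated artifacts. That may well be happening here, and it would undermine a claim that movement requires the gene.

However, the error needs an inference from the phenotype to its cause, and this team makes none. A fly immobilised by a side effect is still immobile, as the observer independently establishes. The team should report the tracker's agreement with the observer for moving and motionless flies, and use it as planned.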